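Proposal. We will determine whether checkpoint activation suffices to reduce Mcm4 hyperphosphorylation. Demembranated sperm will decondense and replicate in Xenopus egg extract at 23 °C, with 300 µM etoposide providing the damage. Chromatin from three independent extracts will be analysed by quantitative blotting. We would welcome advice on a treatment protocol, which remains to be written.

Review. The inference rests on a compound doing just one thing in a reaction where several are under way. Should it alter another process upstream of the measurement, the two contributions become indistinguishable. Enzymologists meet this with valinomycin, which should accelerate a charge-moving enzyme by removing the opposing voltage, but can also inhibit it and mask the acceleration.

The vulnerable process here is nuclear assembly. Given with sperm, etoposide can trap topoisomerase II, restrict nuclear growth and lower chromatin-bound Cdc7 by a checkpoint-independent route. Losing the normal kinase surplus probably allows checkpoint-driven dephosphorylation to show, so the authors could claim sufficiency falsely.

I recommend adding etoposide about 30 minutes after sperm, following microscopic confirmation of nuclei, and verifying checkpoint activation separately. Harvest at 40, 60 and 90 minutes from sperm addition. As the evidence from other groups is divided, the proposal should include a pilot comparing additions at 0, 15 and 30 minutes, with and without 5 mM caffeine, scoring nuclear size, Cdc7 and Mcm4 individually.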